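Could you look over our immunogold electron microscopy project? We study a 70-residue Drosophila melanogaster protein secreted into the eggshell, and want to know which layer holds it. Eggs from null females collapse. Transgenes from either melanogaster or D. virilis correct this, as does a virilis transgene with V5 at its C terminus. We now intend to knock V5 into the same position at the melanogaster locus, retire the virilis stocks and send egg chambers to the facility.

Keep the tagged virilis stock, and test the melanogaster fusion for rescue before paying for microscopy. Proteins that substitute for each other can pack or process their ends differently, so V5 may be harmless on one and abolish the activity of the other. Gold particles in the eggshell would not reassure me, because inactive protein can be delivered normally.

1. Make three melanogaster transgenes at one landing site: C-terminal V5, V5 after the signal peptide, and a shorter tag.
2. Cross each into the null background. Measure the proportion of collapsed eggs alongside wild type, nulls and nulls carrying the untagged gene.
3. Confirm that each product is secreted at the expected size. If it is, yet repeatedly fails to rescue, abandon that design. More isolates will not repair it.
4. Knock in a design that passes, and score the eggs again. If none passes, section the virilis stock and label the images as surrogate localization.
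5. Check the result with an antibody to untagged melanogaster protein. One that works only on westerns can still confirm eggshell association in fractions, given compartment markers and a control for broken cells, although it will not resolve layers.

Evidence is too sparse to give a safe sequence identity, so let the egg counts decide.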